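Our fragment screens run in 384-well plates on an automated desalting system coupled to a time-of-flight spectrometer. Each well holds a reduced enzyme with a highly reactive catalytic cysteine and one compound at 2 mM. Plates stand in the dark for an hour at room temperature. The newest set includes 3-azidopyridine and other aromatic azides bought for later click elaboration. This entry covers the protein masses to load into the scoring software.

1. For each aromatic azide, enter a sulfenamide shift equal to its average mass minus 28.01 Da, or +92.10 Da for 3-azidopyridine. A reactive thiol can attack such azides and expel nitrogen without copper or alkyne, so searching for the whole compound's mass misses the product.
2. Enter −32.06 Da too, and widen the window downward, because a sulfur-loss species can accompany the adduct.
3. Include vehicle and thiol-blocked wells, where both peaks should be absent. This check matters because the evidence covers very few protein and azide combinations.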